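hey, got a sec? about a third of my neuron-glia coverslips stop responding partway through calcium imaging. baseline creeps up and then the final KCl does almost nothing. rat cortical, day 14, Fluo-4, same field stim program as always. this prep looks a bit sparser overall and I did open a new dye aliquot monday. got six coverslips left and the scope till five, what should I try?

Sounds like calcium overload, most likely because this sparser prep has less glial support and can't handle your usual stim. Next suspects are phototoxicity, then overloading or damp DMSO with the new aliquot.

Run one coverslip with normal imaging but no stim, and another with normal stim but the shutter closed apart from a few baseline checks. Finish both with KCl. Creep with stim alone points to the cells not coping, while creep without it points to light or dye. With only a third failing, a clean run won't prove much, so whenever one fails, check an unexposed field too. Healthy cells there implicate the light.

Use the other four for data under gentler conditions. Load 1 to 2 µM dye for 20 minutes, from a different aliquot if possible, and allow 20 minutes after washing. Halve the light, shorten the trains, double the rests and keep fresh buffer flowing. Stagger the loading so none sit around. If it still creeps and you don't need synaptic responses, add 50 µM APV and 10 µM CNQX.

Note each coverslip's density, and fix them afterward for GFAP and MAP2 to see whether the failures had fewer astrocytes. Keep the failed traces too, since slowing recovery between trains would fit poor glutamate clearance. If even gentle runs fail, call it a day and plate the next prep denser.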